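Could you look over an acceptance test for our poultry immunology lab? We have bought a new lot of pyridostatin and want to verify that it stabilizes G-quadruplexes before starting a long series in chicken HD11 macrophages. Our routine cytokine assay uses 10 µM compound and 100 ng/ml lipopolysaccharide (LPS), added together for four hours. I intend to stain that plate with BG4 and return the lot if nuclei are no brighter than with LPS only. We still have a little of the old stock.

Judge the lot by comparing it with vehicle in HD11 cells that receive no LPS. In macrophages, LPS delivered at the same moment or beforehand can eliminate the extra BG4 signal that pyridostatin produces. Cytokine inhibition can persist under co-treatment regardless, so your proposed rule could reject perfectly good material.

Here is how I would run it.

1. Check that cells stay healthy at 10 µM with your LPS dose. Tolerance of the compound alone can overstate what activated cells will withstand.
2. Prepare the deciding wells with vehicle, new lot or old stock, all unstimulated. Use 10 µM for four hours, provided the viability check passes.
3. Add an LPS-only well and a combined-treatment well to the pilot. The interaction is documented only for one mouse macrophage line with this ligand and stimulus, so chicken cells may differ. Keep these wells out of the acceptance decision.
4. Stain the wells together, hold the imaging settings constant, and record BG4 intensity for individual nuclei.
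5. Calculate R = mean nuclear intensity with compound alone ÷ mean nuclear intensity with vehicle alone. Do this for each lot in three independent runs.
6. Accept the new lot as active if R is above one each time. If only the old stock raises the signal, question the new material. If neither does, investigate the staining and dose before contacting the supplier.

Should your later series need raised BG4 signal in stimulated cells, preincubate with pyridostatin for four hours and then add LPS. Preincubate controls with vehicle, and collect cytokines under that same timing. Because total exposure will be longer, test for DNA damage too, for example with γH2A.X.

Record a pass as evidence of quadruplex stabilization in resting HD11 cells at this concentration. It leaves open both what happens to those structures in your routine assay and whether they drive any cytokine response.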